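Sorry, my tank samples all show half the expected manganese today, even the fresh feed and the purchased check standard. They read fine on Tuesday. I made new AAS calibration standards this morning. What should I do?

Your new calibration standards are almost certainly twice as strong as labeled, which would make everything read half. The purchased check dropped too, so the problem is in the measurement, and you should leave the tank dosing alone.

The quickest test is to compare raw absorbances with Tuesday's. If the check standard absorbs about the same but the new calibrants absorb about double, that confirms it. Look for a wrong pipette setting, a half-size flask, a missed dilution or a different stock concentration.

Remake the standards from the stock bottle, without reusing this morning's intermediate. From 1,000 mg/L stock, dilute 1 mL to 100 mL for 10 mg/L, then dilute 2, 5, 10 and 20 mL of that to 100 mL in 1% nitric acid. That gives 0.2, 0.5, 1 and 2 mg/L for flame work at 279.5 nm. Once the check reads within about 5 to 10% of its certified value, rerun the samples rather than doubling today's results.

If the calibrant absorbances match Tuesday's, check the concentrations and dilution factor entered in the software. If the check's own absorbance has halved, reread a calibrant, since a partly blocked nebulizer may have cut sensitivity after calibration. In that case, clear it and recalibrate.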